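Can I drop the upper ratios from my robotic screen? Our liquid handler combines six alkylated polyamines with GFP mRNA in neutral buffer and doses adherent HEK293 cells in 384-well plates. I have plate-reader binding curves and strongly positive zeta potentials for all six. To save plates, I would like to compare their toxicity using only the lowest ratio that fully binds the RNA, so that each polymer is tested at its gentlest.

Keep the upper ratios until you have sized the lower ones. With these amphiphilic carriers, enough polymer to bind RNA may be too little to keep particles apart, even above +40 mV. The resulting aggregates probably sediment onto cells, increasing both GFP and death. Your shortcut could therefore test some polymers at their harshest.

Have the robot prepare two, four and eight times each binding threshold with constant RNA. Transfer samples to a light-scattering instrument after the same deck waiting time your cells' doses experience, and check dilutions in medium if possible. Flag anything approaching a micron.

For flagged conditions, add wells with identical composition mixed at about pH 5.4, alongside buffer-only and polymer-only controls. Smaller particles with better survival point to aggregation, although pH can have other effects. Then compare the polymers at ratios where each is dispersed.

This behavior has not been established across carrier families, so check all six individually. Among dispersed preparations, extra free polymer may still be the main source of harm.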